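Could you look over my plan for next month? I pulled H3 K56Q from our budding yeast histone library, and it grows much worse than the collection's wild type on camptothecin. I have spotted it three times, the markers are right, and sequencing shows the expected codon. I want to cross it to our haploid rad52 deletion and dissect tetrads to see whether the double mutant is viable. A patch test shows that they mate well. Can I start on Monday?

Spend Monday measuring the stock's DNA content, and start remaking K56Q in a fresh haploid. A library strain that has turned diploid can still mate well and pass your other checks. With your rad52 strain it would form a triploid, and the many dead spores could look like the lethality you are seeking. Your three spottings also share any secondary mutation in that stock.

First, run flow cytometry with known haploid and diploid standards. If you have no cytometer, dissect a cross to wild type alongside a control cross. Heavy spore loss across genotypes would suggest a ploidy problem and rule out using this stock.

Second, if you want a quick preview, introduce a K56Q plasmid into a haploid deleted for both H3-H4 loci and evict its wild-type plasmid. Don't abandon the allele if the sensitivity disappears, because extra plasmid copies might mask it.

Third, put most of your effort into integration. Use a haploid in which one H3-H4 locus is intact and the other is replaced by a marker different from your cassette's. Transform with the K56Q cassette, select for it, and keep colonies that have lost the old marker. Verify them by flanking PCR and sequencing. Then bring in the second histone deletion and rad52 by crossing.

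Fourth, take a wild-type cassette through the same procedure. Confirm ploidy, freeze everything straight away, and spot several independent isolates on plates with and without camptothecin. Be prepared for the sensitivity to hold, vanish or deepen.

Finally, credit K56Q only if the sensitivity returns in those isolates and follows the allele through tetrads. For now, say that "the library strain is sensitive."

I can't give you odds on your stock, because the evidence is too limited. If old and new strains disagree, that alone won't tell you whether ploidy, dosage, background or another mutation is responsible.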